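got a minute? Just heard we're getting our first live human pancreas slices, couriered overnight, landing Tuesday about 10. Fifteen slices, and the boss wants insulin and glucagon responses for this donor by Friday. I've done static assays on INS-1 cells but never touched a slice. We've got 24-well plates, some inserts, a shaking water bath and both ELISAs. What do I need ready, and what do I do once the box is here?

Friday is doable. I'd rest the slices Tuesday, run a sequential static assay Wednesday and ELISAs Thursday, leaving Friday morning for repeats. Cutting, and probably shipping, temporarily blunts the insulin response, and a few hours of washing doesn't seem to restore it. The assay is much like INS-1, except that slices are fragile and vary in islet content, so each well serves as its own baseline.

By Monday, get the sender's handling instructions and have these ready:
- Prepare their culture medium with protease inhibitors, and borrow gas-permeable dishes if possible.
- Make HEPES-buffered Krebs, pH 7.4, with 0.1% BSA and 0.1 mg/mL soybean trypsin inhibitor, since acinar enzymes destroy both tissue and hormones. You'll need 5.5, 1 and 16.7 mM glucose, plus 30 mM KCl in 5.5.
- Gather aprotinin for the collection tubes, acid ethanol, labelled tubes and a soft paintbrush.
- Check that the inserts fit your plates and the bath holds 37°C.

When the box arrives:
- Note its temperature and photograph the slices. Lift them by the agarose rim and keep them wet.
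- Culture the best twelve for about 24 hours, humidified at 30°C or the sender's temperature, changing medium every 8 to 12 hours. On inserts, keep them barely covered, since deep medium starves them of oxygen.
- Recovery after shipping isn't certain, so assay the three spares Tuesday as practice and backup.

On Wednesday:
- Preincubate for two hours in 5.5 mM at 37°C, shaking gently, with two or three buffer changes to wash out leaked hormone.
- Put the twelve into four inserts, three each, in about 500 µL per well or enough to cover.
- Move the inserts through 30 minutes each of 5.5, 1 and 16.7 mM, then KCl, blotting briefly between wells. If the inserts don't fit, leave the slices in place and change the buffer.
- Collect each supernatant onto ice, spin, and freeze separate insulin and glucagon aliquots at minus 80.
- Extract each well's slices overnight in cold acid ethanol for hormone content.

On Thursday, test a few dilutions first, since extracts need far more dilution and glucagon supernatants may need running neat. If your glucagon kit incubates overnight, start it Wednesday. Report fold change and percentage of content. Expect insulin to rise roughly twofold or more at 16.7 mM, and glucagon to be higher at 1 mM than at 16.7. If a well is flat even with KCl, check its content before blaming the donor, as it may simply have had few islets.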